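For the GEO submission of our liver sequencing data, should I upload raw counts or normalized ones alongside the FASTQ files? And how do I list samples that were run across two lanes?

Upload the raw counts, and add normalized values as a second file if your paper uses them. GEO accepts either as processed data, but raw counts are what people need to rerun DESeq2 or edgeR. Assuming this is bulk RNA-seq, make one tab-delimited matrix with all genes as rows, stable identifiers such as Ensembl IDs, and column names that exactly match the library names in the metadata spreadsheet. State the genome build, annotation release, software versions and any normalization in the data processing fields.

A library run across two lanes is still one sample, so it gets one row in the samples section and one column of summed counts. List all its FASTQ files across that row, adding raw file columns as needed. That means two files for single-end reads or four for paired-end. For paired-end data, also fill in the paired-end section with one row per lane, so each R1 sits beside its own R2. If you've already concatenated the lanes, list the merged files and mention that in the processing description.

Before transferring, gzip the FASTQs, make sure every filename is unique and has no spaces, and generate MD5 checksums. GEO passes the reads to SRA for you. You can keep the record private until publication and generate a reviewer token once the accession arrives.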